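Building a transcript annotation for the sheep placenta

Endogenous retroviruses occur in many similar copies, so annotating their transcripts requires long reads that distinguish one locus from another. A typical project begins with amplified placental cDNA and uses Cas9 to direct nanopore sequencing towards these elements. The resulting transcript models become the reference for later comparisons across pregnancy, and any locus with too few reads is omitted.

Most workers would simply dephosphorylate before cutting. However, the numerous surviving 3′ hydroxyls seemingly acquire adapters that monopolise pores, leaving the annotation incomplete. Treat 2 µg of cDNA beforehand with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in 50 µL of transferase buffer. After two hours at 37 °C and 20 minutes at 75 °C, purify on beads. Removing Cas9 after cleavage with thermolabile protease, inactivated before tailing, increases output approximately fourfold. Validation remains limited, so verify that few pores report adapter before building models.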